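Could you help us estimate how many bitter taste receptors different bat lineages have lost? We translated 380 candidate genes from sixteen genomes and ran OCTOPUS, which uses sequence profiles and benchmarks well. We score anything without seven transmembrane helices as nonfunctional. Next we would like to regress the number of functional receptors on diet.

Every loss you score rests on one predictor, applied to similar sequences. One recurring mistake could condemn as many as half your intact receptors, whatever the benchmark, profiles or familiar fold suggest.

Before regressing, run several predictors through your pipeline on known functional bitter receptors from each major subfamily. Labs get conflicting rankings, so only this check will show whether yours is affected. Then recount using curated annotations or a consensus constrained by experimental topology from close homologs. Inspect each remaining exception before calling it a loss.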